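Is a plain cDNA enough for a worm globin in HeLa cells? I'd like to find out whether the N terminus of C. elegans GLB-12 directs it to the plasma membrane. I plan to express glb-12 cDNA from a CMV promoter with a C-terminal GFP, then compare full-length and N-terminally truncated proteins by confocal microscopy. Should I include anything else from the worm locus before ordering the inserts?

Most people would clone the cDNA into a standard mammalian vector and transfect it, and that is the right choice here.

There is a setting in which glb-12 needs more. In worms, its upstream and downstream regions drive somatic gonad expression from extrachromosomal arrays only if native introns are present too. Someone placing a cDNA between those flanks should supply the introns, for example as co-injected PCR fragments. Your transcription comes from CMV in human cells and does not rely on the worm gene's regulatory regions, so that requirement does not apply.

Proceed as you would for any localization experiment.

1. Give each insert a Kozak sequence and a start codon. Remove the stop codon and fuse it in frame to a monomeric GFP through a short linker. Keeping the tag at the C terminus leaves the region you are testing free.
2. Sequence both plasmids across the insert and junctions, then prepare transfection-grade DNA.
3. Seed cells in glass-bottomed dishes. Transfect the full-length fusion, the truncation and a GFP-only control in parallel, using equal, modest amounts of DNA.
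4. After about a day, add a plasma membrane stain and image promptly, before much of it is internalized. Keep the acquisition settings the same and avoid saturated pixels.
5. Choose healthy cells of similar, low to moderate brightness, since heavy overexpression can distort localization.
6. Subtract background and calculate the ratio of membrane to cytoplasmic GFP for each cell, using the stain to define the edge. Repeat with independent transfections.
7. Run an anti-GFP western blot to confirm that both fusions are intact, since free GFP would add a diffuse signal that resembles lost targeting.

Order the two cDNA inserts as planned and put them straight into your CMV vector.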